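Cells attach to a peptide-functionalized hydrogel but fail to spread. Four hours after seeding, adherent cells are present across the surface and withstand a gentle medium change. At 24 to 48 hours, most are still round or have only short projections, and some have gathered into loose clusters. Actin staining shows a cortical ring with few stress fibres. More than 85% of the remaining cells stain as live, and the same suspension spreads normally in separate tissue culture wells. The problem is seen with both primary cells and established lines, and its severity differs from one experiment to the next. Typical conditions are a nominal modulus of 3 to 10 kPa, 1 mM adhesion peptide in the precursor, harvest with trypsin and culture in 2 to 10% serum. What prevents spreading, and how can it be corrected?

The likeliest cause is too little accessible, tethered peptide: enough for attachment, but not traction. Variable coupling would also explain the inconsistency.

- Measure incorporation, use fresh peptide with verified free thiols if applicable, and try 2 to 4 mM with a spacer, keeping crosslinking constant.
- The surface may be softer than intended through swelling or oxygen-inhibited curing. Measure it by indentation, cure under a coverslip, and try 15 to 20 kPa.
- Briefly rinsed gels, such as thiol-acrylate networks, may retain free polymer or solvent that hinders spreading even when the remaining cells stain live. Dialyse some against water for several days, disinfect, equilibrate in medium and recheck stiffness.
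- Trypsin may contribute by damaging integrins, although cells usually recover within a day. Shorten exposure or use EDTA.

Compare higher peptide, a stiffer gel, dialysis and gentler harvesting separately on one plate, scoring spread area at 24 hours. If none helps, couple fibronectin or collagen I to the surface to supply binding sites the peptide lacks.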